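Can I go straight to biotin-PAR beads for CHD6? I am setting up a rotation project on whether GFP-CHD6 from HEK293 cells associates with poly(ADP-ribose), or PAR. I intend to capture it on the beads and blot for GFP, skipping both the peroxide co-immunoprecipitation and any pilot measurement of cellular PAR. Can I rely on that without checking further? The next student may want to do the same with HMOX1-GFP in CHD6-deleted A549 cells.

Yes. The beads recover CHD6, and you need no pilot to justify using them. Overexpressing GFP-tagged CHD6 in HEK293 cells cuts peroxide-induced PAR severely, even with an inhibitor of PARG, the enzyme that breaks it down. A co-immunoprecipitation would have too little polymer to detect, so its failure would tell you nothing about binding.

Here is the procedure.

1. Make your extract in NETN plus protease inhibitors and 5 µM PARG inhibitor. You still need that inhibitor, because it protects the PAR on the beads.
2. Keep everything at 4 °C. Give streptavidin-agarose 30 minutes with 50 µL of 10 µM biotin-PAR in PBS.
3. Quench for 15 minutes using 500 µL of 80 µM biotin in 1 mM Tris, pH 8.8, followed by two NETN washes.
4. Add 2 mg of extract to 5 µL of packed beads and rotate for 2 hours.
5. Wash with NETN up to five times and probe for GFP.

Biotin-only beads, GFP alone and a known binder such as CHD4 are part of the assay, so keep them. Write up specific capture as association with supplied PAR. The experiment cannot tell you whether the contact is direct or whether CHD6 binds polymer made inside cells.

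For the next student, HMOX1 overexpression also lowers PAR in CHD6-deleted A549 cells, so beads are sensible there too. Whether they will capture HMOX1 is what that experiment would find out.

For an untested protein, do run the pilot. Give fusion and tag-only cells 5 µM PARG inhibitor for 1 hour, with and without 1 mM peroxide in medium. Blot lysates for PAR, tag and a loading control, or score PAR staining in tagged cells if transfection is poor. Provided the tag-only cells respond, similar induction favors trying co-immunoprecipitation, and much lower induction calls for beads.

For your own project, start with the beads and those three controls.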